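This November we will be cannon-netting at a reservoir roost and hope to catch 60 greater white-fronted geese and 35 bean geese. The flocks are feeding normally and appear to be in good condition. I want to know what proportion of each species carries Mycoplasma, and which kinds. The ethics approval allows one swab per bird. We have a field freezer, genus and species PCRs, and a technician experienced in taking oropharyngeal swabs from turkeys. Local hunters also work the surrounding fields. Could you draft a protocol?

In healthy wild geese, Mycoplasma DNA turns up mainly in the cloaca and only seldom in the throat. Organisms such as M. anserisalpingitidis are associated with the vent and reproductive tract, and this carriage is not confined to farms or sick birds. Your technician should therefore switch to cloacal swabs. Something like three quarters of the birds may test positive there, whereas the turkey routine could suggest a few percent in the very same flock.

At the net, insert a sterile synthetic swab gently, about 1–2 cm into the vent. Rotate it in contact with the cloacal lining, since faeces alone are not the sample you want. Break the tip into PCR-compatible transport medium, hold it in a cool box, and transfer it to the freezer, at −20 °C or lower, before the day ends.

In the laboratory, work in this order.

1. Run the genus-specific 16S rRNA PCR on every sample. Include an internal amplification control so that a reaction inhibited by faeces is not scored as negative.
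2. Put positives through the assays for M. anserisalpingitidis, M. anseris, M. anatis and M. cloacale. The first is the likeliest and takes priority.
3. Send unassigned 16S products for sequencing. A sizeable minority may fall outside those assays and can represent an unnamed goose Mycoplasma.
4. Sequence part of rpoB from a selection of M. anserisalpingitidis positives to confirm them.

Calculate positives divided by birds tested for each goose species, labelled by swab site. These figures establish neither disease nor transmission.

Your two species are the best supported, but the evidence is still slim and largely from shot birds, so rates may differ in live catches or other seasons. If permitted, swab both sites on fresh carcasses from the hunters and compare the numbers positive at one site alone.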